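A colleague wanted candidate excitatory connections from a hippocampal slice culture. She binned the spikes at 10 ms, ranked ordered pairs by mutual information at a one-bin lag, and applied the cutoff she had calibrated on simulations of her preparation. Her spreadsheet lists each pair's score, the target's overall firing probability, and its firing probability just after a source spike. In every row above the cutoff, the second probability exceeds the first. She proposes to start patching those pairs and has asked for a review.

The shortlist can go forward as it stands. A mutual information ranking misleads when many of its best scores come from pairs in which a spike predicts the other cell's silence. Such pairs occur even among excitatory neurons, are mostly unconnected, and push up the detection threshold. In that situation, one splits the tail by the sign of the lagged correlation and keeps the positive pairs.

Her spreadsheet already settles the matter. Every shortlisted target fires more often after a source spike than it does overall, which is exactly what a positive lagged correlation means. A sign filter would remove nothing from her list. Nor is any pair being rejected for a negative sign, so there is no such rejection to recheck with a fine scan of lags.

She should keep her calibrated cutoff and begin patching from the top. The report should call these pairs candidates until the recordings confirm them, and it should note that the ranking does not reveal inhibitory synapses or those unused during the session.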